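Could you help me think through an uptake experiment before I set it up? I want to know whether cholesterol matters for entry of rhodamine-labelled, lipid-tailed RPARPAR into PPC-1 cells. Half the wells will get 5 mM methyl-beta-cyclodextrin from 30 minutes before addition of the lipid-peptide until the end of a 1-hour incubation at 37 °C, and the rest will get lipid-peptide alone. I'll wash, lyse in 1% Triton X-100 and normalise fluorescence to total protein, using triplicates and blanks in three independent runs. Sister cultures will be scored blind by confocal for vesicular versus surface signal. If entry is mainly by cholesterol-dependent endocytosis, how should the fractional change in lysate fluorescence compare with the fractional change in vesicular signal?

The lysate contains both internalised lipid-peptide and whatever remains on the surface, and a lipid tail makes that surface pool resistant to washing. Blocking endocytosis mainly removes the vesicular part. As a rough illustration, if half the control signal is vesicular and that falls by 80% with the surface unchanged, the lysate falls by only 40%.

Could cell death account for a drop? It would have to be extensive, and 5 mM cyclodextrin for 90 minutes is a conventional exposure that most cultured lines tolerate. Detached cells take their protein with them, so normalisation largely corrects for losses, and gross damage would be visible by confocal. Toxicity is unlikely to change the comparison.

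Cyclodextrin can also bind lipid tails, so wash it out before adding the construct if you want to attribute the drop to cholesterol. Reduced delivery would scale down both pools, however, leaving the order of the two changes intact.

Expect lysate fluorescence to fall by a smaller fraction than vesicular signal, with the gap widening as the surface share increases.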